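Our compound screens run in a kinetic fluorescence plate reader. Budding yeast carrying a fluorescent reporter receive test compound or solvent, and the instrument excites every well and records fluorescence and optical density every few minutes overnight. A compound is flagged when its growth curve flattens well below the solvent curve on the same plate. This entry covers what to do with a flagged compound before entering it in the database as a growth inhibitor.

1. Prepare twin plates containing compound and solvent wells. Equal illumination is an insufficient control, because a compound can make yeast vulnerable to light.
2. Read one repeatedly and keep its twin dark, matching temperature and shaking, so that exposure is what differs.
3. Measure final optical density on both together, since this requires no overnight illumination.
4. Compare compound with solvent within each plate. Register only the inhibition found in darkness, because the remainder may depend on being measured.
5. Prioritize screens whose solvent wells also lagged, as this suggests instrument stress.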